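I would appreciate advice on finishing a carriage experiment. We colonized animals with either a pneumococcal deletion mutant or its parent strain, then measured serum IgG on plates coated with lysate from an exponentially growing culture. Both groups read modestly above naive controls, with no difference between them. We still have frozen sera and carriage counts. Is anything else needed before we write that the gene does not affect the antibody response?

Retest those sera on biofilm and broth lysates side by side first. Carriage exposes the host to bacteria growing in biofilms, and the resulting antibodies tend to bind biofilm lysate more strongly. Your coating may be short of the very antigens that distinguish the groups.

Check the parent strain by crystal violet staining, and add a strong biofilm former if it performs poorly. Otherwise, you will gain little signal. Use the same wild-type preparations for both groups.

Grow a 1:100 dilution undisturbed in a polystyrene dish of Todd-Hewitt broth with 0.5% yeast extract for 24 hours at 37°C in 5% CO₂. Wash gently twice and collect the attached cells. Lyse these and mid-log cells identically, then coat each at 2 µg/mL. Titrate all sera, including naive controls, around 1:1,000.

Report both readouts and their background-corrected ratio, unless the broth signal is near background. Check any group difference against your carriage counts. Support for this approach is still narrow, and your null result may hold, but broth lysate alone cannot establish it.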